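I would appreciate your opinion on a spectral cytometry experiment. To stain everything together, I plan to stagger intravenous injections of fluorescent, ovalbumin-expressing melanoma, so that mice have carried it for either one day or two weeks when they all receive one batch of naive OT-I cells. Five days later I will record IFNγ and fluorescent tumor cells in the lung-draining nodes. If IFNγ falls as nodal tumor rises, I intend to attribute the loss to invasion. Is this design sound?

The shared T cell batch is useful, but the design cannot support that conclusion. Your mice with invaded nodes will also have the oldest tumors. Established lung nodules can activate CD8 cells while producing few IFNγ-positive ones before invasion, and a one-day group can conceal this by responding well. Other labs' results are mixed, so let your own experiment decide.

Add a cohort injected seven days before the common transfer date, plus unchallenged recipients. Repeat the stagger with a noninvasive line, since your aggressive cells may reach nodes before harvest. Bear in mind that the lines may differ beyond invasion.

Label the donor cells with a division dye that you can resolve from the tumor fluorophore, and analyze division and restimulated IFNγ separately. Support the fluorescence screen with Trp2 quantitative PCR, calibrated with spiked nodes to detect about ten cells.

If the seven-day cohort responds as well as the one-day cohort, keep invasion as a candidate. If its cells divide in clean nodes with little IFNγ, conclude that the loss does not require detectable invasion.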